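Double-stranded RNA can survive the routine RNase treatment of a bacterial DNA preparation. It then lights up with an antibody intended for DNA:RNA hybrids, inflating their apparent level, and can even follow the pattern expected in mutant and rescued strains.

Sewage sludge can likewise remove a polymer's carbon from solution without consuming all of it, probably because fragments stick to solids. Only a specific measure, oxygen uptake, supports a biodegradation claim. In each case, something else joins the total.

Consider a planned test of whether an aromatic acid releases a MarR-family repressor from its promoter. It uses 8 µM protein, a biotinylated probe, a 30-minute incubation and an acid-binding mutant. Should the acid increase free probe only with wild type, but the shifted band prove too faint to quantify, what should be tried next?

Fitting free probe alone would equate disappearance with binding, as the sludge test equates it with consumption. Precipitate may hold most of the absent DNA, and a ligand that prevents precipitation can mimic release with little affinity change. Like the contaminating RNA, this effect follows the genetics, because it too requires ligand binding.

The next step is to locate the probe. Compare supernatant signal before and after centrifugation, with and without acid, and record soluble complex separately from well material. Then titrate fluorescent promoter by thermophoresis in cleared solution, adjusting salt or detergent if much pellets. Release is supported only if saturating acid raises Kd clearly beyond replicate uncertainty and a nonbinding analogue's effect.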